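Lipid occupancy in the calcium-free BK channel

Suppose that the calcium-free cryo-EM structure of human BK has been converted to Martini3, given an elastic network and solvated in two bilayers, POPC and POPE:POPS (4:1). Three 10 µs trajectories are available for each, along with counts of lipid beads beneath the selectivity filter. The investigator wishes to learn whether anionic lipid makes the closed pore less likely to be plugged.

These counts may describe the wrong state. Atomistic calcium-free BK usually narrows and loses its water, whereas the Martini3 pore can stay wet, possibly because of the network. Expect a wet pore to admit only a few beads, mainly headgroups. Drying can raise occupancy sharply and all but erase the difference between bilayers.

Each bilayer therefore needs matched wet and dry runs. To make the latter, delete the cavity water and apply V = ½k(R − r)² to water beads whose distance r from the cavity centre is below R. Begin with R = 1.1 nm and tune R and k to dry the cavity alone. Hold the backbone at about 1 kJ/mol/nm² in both conditions.

Count water, headgroups, tails and distinct lipids within a cylinder of 1 nm radius reaching 2 nm from the innermost filter residue toward the cytoplasm. State the bilayer difference for each condition, and add pure POPE before invoking charge.

Reading wet as intermediate and dry as closed remains tentative. The evidence is sparse, so check hydration under your own network.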